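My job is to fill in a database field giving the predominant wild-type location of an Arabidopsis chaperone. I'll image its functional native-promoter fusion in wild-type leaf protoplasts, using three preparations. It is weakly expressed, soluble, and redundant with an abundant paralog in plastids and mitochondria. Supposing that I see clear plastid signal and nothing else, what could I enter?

A scarce protein beside a plentiful relative makes me pause, since that combination can, by some unknown route, leave a secondary location unseen. For a complete inventory, I'd want the paralog's knockout and a strong-promoter fusion before closing the list.

But this field asks where most of the protein is in wild type. A pool too faint to see wouldn't displace a clear plastid signal, and whatever appeared in a mutant wouldn't tell me the normal proportions. Native expression in wild type measures what I need.

I'll run the three preparations as planned and confirm overlap with chlorophyll in single sections. If they agree, I'll enter "predominantly plastid in wild-type leaf protoplasts".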